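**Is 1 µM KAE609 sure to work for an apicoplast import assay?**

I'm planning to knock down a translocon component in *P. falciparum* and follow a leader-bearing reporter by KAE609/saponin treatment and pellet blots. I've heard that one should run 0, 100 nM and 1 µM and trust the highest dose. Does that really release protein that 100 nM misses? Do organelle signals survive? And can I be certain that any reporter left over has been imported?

**Best answer**

Yes to your first question. There is a cytosolic enzyme that escapes only partly at 100 nM and completely at 1 µM. Aldolase can already be absent at the lower dose, so trusting it alone could make unimported protein look imported.

Yes to the second as well. Apicoplast and mitochondrial signals remain strong at 1 µM, though a little leakage hasn't been ruled out.

No to the third. Clean separation hasn't been demonstrated for your reporter, and protein stuck on a membrane can pellet without being imported.

Set up control and knockdown cultures as synchronized trophozoites, about 30–34 h, in normal-sodium medium. Look at smears, especially if the knockdown slows development. Rings don't become saponin-sensitive, nor do low-sodium-adapted parasites, and you can't assume 1 µM gets around that. Test your saponin lot for drug-dependent aldolase release too, since some lots fail with another PfATP4 inhibitor.

From each culture, treat 1 × 10^7 infected cells per dose with 0, 100 nM and 1 µM for 2 h. Add saponin to 0.05%, then give two PBS washes. Probe the pellets for reporter, aldolase and EXP2. You want EXP2 in every lane and aldolase only in the drug-free ones. If treated pellets contain aldolase, go back to stage and saponin before reaching for more KAE609. Include several dilutions of the drug-free pellet, and improve aldolase detection if it drops out ahead of the reporter.

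Reporter that clears at 1 µM is behaving as cytosolic. Reporter that stays after aldolase has gone is a candidate organellar or membrane pool, however much the band has dimmed. Image it with an apicoplast marker, which also shows whether the knockdown has disrupted the organelle, and look for a dose plateau before calculating percent retention.

For your experiment, run all six samples and compare knockdown with control at 1 µM.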